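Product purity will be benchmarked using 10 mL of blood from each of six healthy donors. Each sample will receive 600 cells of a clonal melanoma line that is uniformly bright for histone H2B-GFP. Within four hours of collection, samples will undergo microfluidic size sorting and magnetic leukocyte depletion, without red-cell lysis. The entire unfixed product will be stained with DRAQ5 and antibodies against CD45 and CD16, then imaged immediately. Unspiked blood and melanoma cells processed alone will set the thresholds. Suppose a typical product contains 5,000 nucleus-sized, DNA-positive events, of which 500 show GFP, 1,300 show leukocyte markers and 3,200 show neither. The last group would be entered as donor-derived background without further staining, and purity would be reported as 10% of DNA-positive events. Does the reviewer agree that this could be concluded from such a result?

Nearly two thirds of the events would be assigned an origin because they lack a signal, so the assignment depends on whether melanoma cells could end up in that group. Sorting can damage cells, and a ruptured cell loses soluble cytoplasmic GFP while its nucleus still stains for DNA. Here, however, GFP is fused to a histone and held in chromatin, so even a stripped nucleus should remain green. The line is clonal and uniformly bright, a few hours is too short for silencing to clear a stable histone, and there is no fixation to quench fluorescence. Melanoma cells processed alone would also reveal any dimming caused by the device.

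The counts provide an independent limit. Only 600 melanoma cells enter each sample, and 500 are recovered with GFP. That leaves about 100 unaccounted for, against 3,200 unlabelled events. Even if every missing cell were hidden in that group, it would remain about 97% donor-derived, and purity would rise only from 10% to 12%. Ordinary spiking error cannot close such a gap, nor can cell division within four hours. Fragmentation would produce smaller objects that should still carry the label.

What the donor events are is less certain. They could include leukocytes with weak or lost surface markers, bare leukocyte nuclei or other nucleated blood cells, and depletion would tend to enrich whatever binds antibodies poorly. Omitting lysis may leave red cells behind, but mature red cells have no nucleus and should not pass a threshold for nuclear DNA. The unspiked samples will already show whether blood alone yields a similar population. Further staining might name these events, but they would stay in the denominator whatever their lineage, and the proposed description makes no claim about cell type.

The reviewer agrees, with high confidence, that the 3,200 events can be entered as donor-derived background without further staining. Reporting purity as 10% of DNA-positive events is justified for this spiked benchmark, and the work should proceed as proposed.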